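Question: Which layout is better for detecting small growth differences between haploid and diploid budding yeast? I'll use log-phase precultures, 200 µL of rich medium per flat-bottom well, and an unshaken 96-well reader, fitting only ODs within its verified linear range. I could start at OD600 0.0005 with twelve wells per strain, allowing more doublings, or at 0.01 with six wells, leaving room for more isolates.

Best answer: The usual fear with a heavier start is saturating the detector, but your fitting range already takes care of that.

The choice really turns on how the cells cover the floor. Where growth stays put and only a portion is measured, wide spacing turns the measurement into a lottery of position. Close spacing lets neighbours merge, so that any portion resembles any other.

At 0.0005, yeast develop as discrete microcolonies, and replicate curves diverge despite nearly equal founder counts. Twelve wells would average away some of that noise, but not the underestimate expected from light passing through gaps. The extra doublings mostly occur below detection anyway. You would spend twice the wells and could still miss a small ploidy effect.

Take the second layout. About 0.01 in 200 µL gives the confluent lawn on which reproducible static readings depend. Set that density from a standard spectrophotometer reading. Treat it as a starting point, and bracket it in a pilot with at least four wells per density for each ploidy. Use the lowest at which both show overlapping curves and an even floor after a day.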